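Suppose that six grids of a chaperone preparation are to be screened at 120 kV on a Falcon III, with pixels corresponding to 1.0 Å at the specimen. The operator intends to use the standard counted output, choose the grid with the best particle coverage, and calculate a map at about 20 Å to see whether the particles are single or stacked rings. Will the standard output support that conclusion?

A detected electron leaves a patch of charge, and its entry point has to be estimated from that patch. The counting rule follows from how good the estimate is.

1. Gain correction, thresholding and grouping of connected pixels give an event with N pixels, at positions xᵢ and with intensities qᵢ. Standard counting places it at the centroid, Σqᵢxᵢ/Σqᵢ.

2. Assume that a fraction b of the charge comes from backscatter, centred a distance d from the entry point. The centroid then shifts by bd. This mechanism is likely but unproven. The loss itself is established: on a 300 kV detector at 120 kV, centroids lose fine detail for events of five or more pixels, about a quarter of the total.

3. If no pixel in such an event is favoured, and the weights must sum to one electron, each receives 1/N. This outperforms the centroid for large events. High-resolution work therefore spreads them, retains centroids for smaller ones, and repeats processing from motion correction.

4. Now ask how much misplacement matters at spatial frequency k. For a rough estimate, assume Gaussian position errors with standard deviation σ along each axis. The affected signal is multiplied by exp(−2π²σ²k²).

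5. Take an error of a pixel or two, say σ = 1.5 Å. For 4 Å detail, the factor is about 0.06, so the affected electrons would contribute very little signal.

6. This session, however, asks for 20 Å, a scale of twenty pixels. There the factor is about 0.9. With a quarter of the events affected, the overall amplitude is 0.75 + 0.25 × 0.9, or roughly 97% of its ideal value.

A loss of a few per cent cannot change which grid looks best or turn one ring into two. Screen the grids and calculate the map with ordinary centroid counting.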